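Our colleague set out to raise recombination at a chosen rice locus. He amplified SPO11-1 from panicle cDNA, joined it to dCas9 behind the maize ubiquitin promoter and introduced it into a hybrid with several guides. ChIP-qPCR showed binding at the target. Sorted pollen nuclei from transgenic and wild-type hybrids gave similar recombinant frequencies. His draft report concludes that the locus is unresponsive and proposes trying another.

The conclusion is premature, because nothing shows that this fusion is active. Binding needs only dCas9 and a guide. In rice, the cDNA version under this promoter can fail to supply SPO11-1 function at all, so moving it elsewhere is unlikely to help. Lost splice forms or intron-dependent expression might be responsible, but neither is established.

He should remake the fusion from genomic DNA with its introns. He should then transform callus from a spo11-1 heterozygote's seeds, pick homozygous mutant regenerants and compare their fertility with dCas9-only controls. An anther blot should show intact fusion, since freed SPO11-1 could also rescue.

The pollen comparison needs a third sample, pooled from the two parents and processed alongside. Its apparent recombinants are all errors, and they may be as common as real ones, pulling the ratio toward one. He should report (transgenic − pool)/(wild type − pool) beside the raw ratio, with uncertainty from all three counts.

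Even active fusions have a mixed record across laboratories, so he should test several events and their progeny before judging the locus.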